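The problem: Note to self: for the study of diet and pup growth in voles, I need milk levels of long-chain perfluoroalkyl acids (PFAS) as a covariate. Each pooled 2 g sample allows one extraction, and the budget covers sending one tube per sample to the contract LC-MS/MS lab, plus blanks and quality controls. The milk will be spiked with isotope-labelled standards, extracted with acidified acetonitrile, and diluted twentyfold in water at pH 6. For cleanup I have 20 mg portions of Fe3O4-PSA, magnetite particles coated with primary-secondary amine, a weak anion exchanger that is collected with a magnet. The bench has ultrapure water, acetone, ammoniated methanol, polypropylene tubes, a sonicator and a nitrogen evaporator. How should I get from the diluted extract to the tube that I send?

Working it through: What matters most is which phase holds your analytes when the magnet goes on. PSA is familiar as a cleanup sorbent that removes fatty acids from acetonitrile extracts, after which you keep the liquid. Your conditions are different. At pH 6 the amines are largely protonated and perfluoroalkyl acids are anions, while twentyfold dilution leaves only about five percent acetonitrile. Both charge and the poor water affinity of the long chains favour the particles. Sending the supernatant would probably mean sending the depleted fraction.

Could milk components prevent capture? Fatty acids, citrate and phosphate will compete for a small amount of sorbent, so incomplete binding is a real risk, although acetonitrile has removed most protein and dilution weakens the salt competition. Your labelled standards correct for partial loss, but cannot rescue a signal that has vanished.

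Would acetone help? It might remove lipid, but it could also strip analytes held partly by hydrophobic contact, so I would leave it out. Ammoniated methanol is the better eluent because it neutralizes the amines and dissolves the long chains. Redissolving in pure water afterward would invite losses to the tube wall, which methanol avoids.

I am fairly confident, then, that you should capture and elute. Disperse the 20 mg of particles in the diluted extract in polypropylene, sonicate briefly and mix for about fifteen minutes. Collect them with the magnet, pour off the liquid and rinse once with a little ultrapure water. Elute with three 1 mL portions of ammoniated methanol, sonicating and separating magnetically each time. Pool these and concentrate them gently under nitrogen to about 200 µL, or the volume the lab requires, letting the ammonia blow off without going dry.

Since each sample allows one extraction, send a spiked milk quality control through this route first and confirm recovery before committing the vole pools. The tube you send for each sample should contain the concentrated methanol eluate from the particles, drawn off with the magnet in place.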